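A plant physiologist would naturally assume that detecting at longer wavelengths escapes the glow of photosystem II. In frozen leaves, however, this light-harvesting complex has an emission tail reaching beyond the band of its partner, photosystem I, and the stray light inflates estimates of energy transfer.

A microscopist might likewise trust rinsing to remove a drug. Yet the inhibitor dynasore can persist through fixation and washes, shining in the green protein channel and imitating protein interaction. In both cases, light thought to be excluded is credited to the target.

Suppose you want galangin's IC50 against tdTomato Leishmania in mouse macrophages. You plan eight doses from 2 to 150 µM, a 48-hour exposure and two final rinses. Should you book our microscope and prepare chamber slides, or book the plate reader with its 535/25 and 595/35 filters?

The reader option relies on both colour separation and rinsing. Galangin fluoresces mainly green but, like photosystem II, probably spills into a redder channel, while staying behind as dynasore does. From about 30 µM, background rises with dose and passes for living parasites, potentially erasing the response.

You cannot swap out the drug you are studying, and blank subtraction may fail, so book the microscope. Stain with Giemsa and count amastigotes in 200–500 macrophages per culture. Multiply percentage infected by mean amastigotes per infected cell, and fit inhibition of this index relative to vehicle. Reserve the reader for doses at which washed, treated, uninfected macrophages match vehicle controls.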